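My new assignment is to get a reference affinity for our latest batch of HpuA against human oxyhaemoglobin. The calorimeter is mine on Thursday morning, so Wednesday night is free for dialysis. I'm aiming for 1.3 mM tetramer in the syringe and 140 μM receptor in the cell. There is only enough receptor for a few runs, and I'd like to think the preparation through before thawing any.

Most people would hang both cassettes in plain PBS and trust the cold room. But at these concentrations, haemoglobin and HpuA can come out of a night without reductant unable to bind each other, even at 4 °C. I'd see a flat trace and might condemn a good batch.

My next instinct would be to swap in new haemoglobin. That assumes I know which protein has failed, and no one does. Oxidative damage to the haemoglobin and oxidation of free cysteines on the receptor are both untested ideas. New haemoglobin would do nothing for a spoiled receptor.

So the thing to get right is Wednesday's buffer: a large excess of PBS with 1 mM β-mercaptoethanol, at 4 °C, for both cassettes. That recipe comes from working experience instead of a written-up comparison, which is enough for such a cheap precaution.

On Thursday I'll titrate at 25 °C, then inject haemoglobin into saved dialysate and subtract that, since tetramers dissociating on dilution give their own signal. I'm adding β-mercaptoethanol to the buffer sheet now.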